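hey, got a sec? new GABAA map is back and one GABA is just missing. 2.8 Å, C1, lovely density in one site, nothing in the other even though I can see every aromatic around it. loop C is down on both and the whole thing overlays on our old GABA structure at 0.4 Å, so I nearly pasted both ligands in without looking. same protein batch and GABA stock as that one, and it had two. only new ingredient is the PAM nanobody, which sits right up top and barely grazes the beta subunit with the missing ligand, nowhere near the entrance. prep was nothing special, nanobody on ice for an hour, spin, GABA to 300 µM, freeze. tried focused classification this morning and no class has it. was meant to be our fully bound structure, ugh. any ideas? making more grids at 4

Add GABA first at 4. My best bet is that the hour with nanobody stabilised that beta subunit in its bound shape, shutting loop C before GABA arrived. A PAM could do that without touching the entrance, and it would explain the 0.4 Å overlay.

Give the receptor 300 µM GABA for 10 minutes, then add nanobody for the usual hour, spin and freeze. Put GABA in the nanobody stock too, so you don't dilute it. If protein allows, also freeze GABA-first grids at 2 mM, in case the nanobody has instead weakened that site's affinity. For a third condition, start some preformed complex soaking in 300 µM GABA now.

Collect the 300 µM GABA-first set first. Two ligands there points to blocked entry and gives you your structure, and the soak can tell you later whether the site fills slowly. If only 2 mM works, it's probably affinity. If nothing fills it, the nanobody may favour a closed, empty pocket, so compare tritiated GABA binding in both orders before using more scope time.

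I'd skip further classification, given how clear those aromatics are. Keep this map and leave that site unmodelled, though, because it could be telling you how your PAM works.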